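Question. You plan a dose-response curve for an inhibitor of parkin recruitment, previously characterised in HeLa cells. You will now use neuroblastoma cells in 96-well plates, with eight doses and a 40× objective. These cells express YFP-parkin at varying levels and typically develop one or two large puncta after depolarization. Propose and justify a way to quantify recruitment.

Model answer. The response is concentrated in very few objects. Whenever small units crowd beyond the resolution of a measurement, their number is underreported, and changes appear mainly in the size of each group. Sanitizer testing shows this: bacterial viruses that have been clumped together produce a single clear patch on a plate of bacteria, just as a lone virus does.

Here the units are parkin-labelled mitochondria and the group is the punctum. Intermediate doses can shrink and dim it without removing it. A curve based on counts would therefore understate inhibition, even if depolarization itself raised counts convincingly. Requiring more than three puncta per cell would also fail, by classing true responders as negative.

I would use intensity and area, and carry over no count-based score from HeLa cells. After confirming that segmentation keeps large clusters, I would sum punctum area in every cell. I would also divide mean punctum fluorescence by the mean in that cell's remaining cytoplasm, which helps offset the varying expression. Cells lacking puncta would receive zero area and no ratio, with their frequency reported. Finally, I would verify that a submaximal stimulus gives intermediate area and intensity before fitting the curve.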